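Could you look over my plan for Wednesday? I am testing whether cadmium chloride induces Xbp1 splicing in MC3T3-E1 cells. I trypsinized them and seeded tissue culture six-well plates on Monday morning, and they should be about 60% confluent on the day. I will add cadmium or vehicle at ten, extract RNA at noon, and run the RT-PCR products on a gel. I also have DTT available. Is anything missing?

Your schedule is fine. The timing concern with MC3T3-E1 arises when they are assayed on the day they are plated. Attachment and spreading are accompanied by Xbp1 splicing, which is strongest at around 6 hours and returns to baseline by 24 hours. Your cells went in on Monday and will have had about 48 hours, so that response will be over. Their vehicle wells are a valid baseline, and you need neither extra recovery nor a different way of lifting them.

Go ahead with the ordinary comparison.

1. Add cadmium and vehicle at ten to the wells as they stand.
2. Treat a spare well with 2 mM DTT as a positive control. Six hours is a suitable exposure, so start it early or collect it later with its own untreated well.
3. Harvest the cadmium and vehicle wells together at noon.
4. Amplify across the 26-nucleotide intron, and divide the spliced band intensity by the sum of both bands.

Repeat with independent cultures, and report both fractions and the fold change. A reproducible increase over vehicle can be attributed to the cadmium treatment.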